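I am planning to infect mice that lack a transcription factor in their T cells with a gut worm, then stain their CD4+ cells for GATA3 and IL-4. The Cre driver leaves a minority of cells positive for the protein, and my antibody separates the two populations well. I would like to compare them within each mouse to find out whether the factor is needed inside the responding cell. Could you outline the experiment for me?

Infect separate control mice alongside the knockouts, and plan a mixed bone marrow chimera before ruling out an intrinsic role.

The cells that keep the protein, called escapers, may respond poorly themselves. When dLck-iCre deletes Bcl11b and mice are infected with Heligmosomoides polygyrus bakeri, mesenteric lymph node escapers share the Th2 defect of the deleted cells, although mutant cells have an intrinsic defect. Your comparison would miss that requirement. Whether other genes behave this way isn't established, so check yours.

First compare your escapers with CD4+ cells from the infected controls, ideally mice with Cre but no floxed allele. If they match, they are usable controls. If they respond worse, their resemblance to deleted cells excludes nothing.

For the chimera, give lethally irradiated CD45.1 hosts a 1:1 mix of CD45.1/CD45.2 Cre-negative floxed marrow and CD45.2 mutant marrow. Infect after at least eight weeks, gate out host cells, and compare each donor's frequency of GATA3+ IL-4+ CD4+ cells. Call the defect intrinsic if mutant cells trail responding controls in the same host.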